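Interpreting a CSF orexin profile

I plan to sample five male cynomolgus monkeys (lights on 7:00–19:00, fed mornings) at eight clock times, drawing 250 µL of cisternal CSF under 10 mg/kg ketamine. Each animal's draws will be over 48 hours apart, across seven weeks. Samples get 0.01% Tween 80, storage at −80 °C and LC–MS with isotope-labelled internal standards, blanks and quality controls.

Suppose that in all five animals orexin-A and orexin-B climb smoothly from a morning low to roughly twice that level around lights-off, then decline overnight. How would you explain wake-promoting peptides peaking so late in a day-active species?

Because the profile is assembled from different days, drift over seven weeks could masquerade as an effect of clock time. However, it would have to be about twofold, shared by all five animals and aligned with the sampling order to produce a smooth rise and fall. That is unlikely under stable housing, and shuffling the order would guard against it. Ketamine is given at every draw, and a brief exposure is unlikely to shift the accumulated CSF pool twofold.

Cisternal peptide also lags release in the brain. A delay of roughly an hour or two would place peak release in the late afternoon, but could not turn a morning peak into an evening one.

The profile is therefore best read as a real daily rhythm, consistent with orexin's role in sustaining wakefulness. Sleep pressure accumulates throughout the day, so an animal that stays awake in one long bout needs its strongest arousal drive towards evening. Circadian input and activity-related stimulation of orexin neurons plausibly supply that drive. After lights-off, release falls, sleep takes over and clearance produces the morning low. Both peptides move together because they come from one precursor. The late peak thus suits a day-active primate, although this design cannot separate the clock's contribution from that of time spent awake.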